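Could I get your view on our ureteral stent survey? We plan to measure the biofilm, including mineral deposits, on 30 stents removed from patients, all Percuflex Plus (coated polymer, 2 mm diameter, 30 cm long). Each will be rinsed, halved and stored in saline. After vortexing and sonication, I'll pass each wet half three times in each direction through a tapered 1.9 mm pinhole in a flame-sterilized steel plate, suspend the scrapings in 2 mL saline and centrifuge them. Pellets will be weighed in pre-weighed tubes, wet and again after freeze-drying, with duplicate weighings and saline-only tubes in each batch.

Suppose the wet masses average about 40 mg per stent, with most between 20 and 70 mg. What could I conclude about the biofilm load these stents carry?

A deposit on one of these stents sits on a hydrophilic coating that takes up water in urine and stays swollen during saline storage. Rinsing, soaking and sonication dislodge loosely attached cells and crystals, and some mineral may dissolve during a long wait. Cell death matters little, since dead cells still have mass, but discarded liquid takes deposit with it. Brief storage and pooling of the sonication fluid should keep that loss modest.

At the pinhole, the 2 mm stent is squeezed through a 1.9 mm steel opening six times. The polymer core can flex, but the soft, hydrated coating experiences the same shear as the biofilm attached to it. Detached fragments would sediment with the cells and crystals, still holding their water, and the balance cannot distinguish them.

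The outer surface is about 19 cm², so every 10 µm of hydrated coating removed contributes roughly 19 mg. About 20 µm would account for the entire average, and even 5 µm would supply a quarter of it. The actual thickness and fraction removed are unknown, but these are plausible dimensions for a swollen coating. Saline-only tubes never encounter a stent and cannot reveal this contribution. Freeze-drying removes the water, but leaves coating polymer in the dry mass.

The 40 mg therefore represents scraped material, probably including a substantial amount of coating, and cannot yet be reported as biofilm load. Stents near 20 mg might carry very little deposit. Unused Percuflex Plus stents should be soaked and taken through the identical procedure to establish wet and dry backgrounds and a detection limit. Only mass clearly above that background should be attributed to deposits, bearing in mind that coating may wear in the patient. Microscopy or infrared spectroscopy of the pellets, with calcium and magnesium measurements, would help establish what was collected.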